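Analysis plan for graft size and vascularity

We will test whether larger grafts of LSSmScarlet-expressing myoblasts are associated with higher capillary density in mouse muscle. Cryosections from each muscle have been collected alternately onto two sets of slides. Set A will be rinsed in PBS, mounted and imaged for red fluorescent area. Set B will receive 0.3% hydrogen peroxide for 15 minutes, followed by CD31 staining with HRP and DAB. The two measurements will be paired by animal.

Both sets should be processed as planned, with the peroxidase block retained for set B. This treatment can quench LSSmScarlet completely, so it would be unsuitable for sections whose native fluorescence was still to be read. Here, all fluorescence comes from set A, which never contacts peroxide. We will measure red area in set A at fixed acquisition settings and threshold, and calculate CD31-positive capillaries per square millimetre in set B. Each measure will be averaged within animals and then correlated across animals, without any correction for quenching.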